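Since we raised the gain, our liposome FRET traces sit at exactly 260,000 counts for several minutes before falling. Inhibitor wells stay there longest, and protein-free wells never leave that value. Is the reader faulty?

The reader is almost certainly fine. The higher gain has pushed your signal above its measuring range, so anything brighter is reported as 260,000. Your traces only appear once transfer has brought the FRET signal below that ceiling. Inhibited wells take longer to get there, and protein-free wells never do.

Go back to the previous gain, or set it so that a protein-free well reads about 70 to 80% of maximum, roughly 180,000 to 210,000 counts. Check wells containing the highest compound concentrations too, in case any fluoresce. Then fix that gain for the whole series, since automatic adjustment can change it between plates. If the signal is still too high, narrow the bandwidth or attenuate the excitation, where your reader allows.

To confirm, reread a protein-free well at the lower gain. It should show slight noise around a lower value, and fresh reactions should fall without the flat stretch. If you raised the gain to get cleaner traces, try more flashes per well instead.

Repeat the affected runs, because their initial rates were never recorded, and slopes or fits that include the plateau will misstate inhibition. If a sample is irreplaceable, you can estimate its rate constant from the unclipped tail, provided your traces normally follow a single exponential and enough of the decay remains.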